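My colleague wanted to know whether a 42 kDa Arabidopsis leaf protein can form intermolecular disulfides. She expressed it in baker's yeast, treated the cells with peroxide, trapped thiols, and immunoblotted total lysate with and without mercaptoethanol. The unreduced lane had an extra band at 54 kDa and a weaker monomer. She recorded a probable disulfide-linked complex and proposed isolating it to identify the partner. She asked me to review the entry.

Her interpretation is reasonable, and she should continue. A band near 54 kDa that appears only without reductant needs special caution when the sample is a total extract of green tissue. There, the Rubisco large subunit is abundant at that position, and its nonspecific signal can increase in unreduced lanes. Although her protein normally resides in leaves, her lysate came from baker's yeast, which makes no Rubisco. She has no reason to deplete Rubisco or to mention it in her report.

The standard reasoning therefore applies. A slower species that disappears on reduction, with a corresponding recovery of monomer, supports a disulfide-linked form. Thiol trapping makes oxidation after lysis less likely, and the shift suggests a partner of roughly 12 kDa.

She should include the usual empty-vector lane, isolate the complex without reductant, and identify its components by mass spectrometry. Cysteine substitutions can then locate the linkage. Any partner she finds will be a yeast protein, so a claim about partners in the plant will need a separate experiment.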